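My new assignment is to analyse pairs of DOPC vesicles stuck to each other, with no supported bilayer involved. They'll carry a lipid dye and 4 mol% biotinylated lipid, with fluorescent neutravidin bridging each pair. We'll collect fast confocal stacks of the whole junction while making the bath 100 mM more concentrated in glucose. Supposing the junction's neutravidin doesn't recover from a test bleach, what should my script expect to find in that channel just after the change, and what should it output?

Biotin-neutravidin linkers get pushed out of opening blisters even when a bleach test shows no movement. So I can't assume an evenly bright junction, and my script must allow for dark holes.

A hole alone won't tell me whether protein has moved or gone. I'll reconstruct the whole junction, find blisters from the lipid dye, and output summed neutravidin intensity over the adhered part, minus background and bleach-corrected against unshocked pairs. I'll flag falling sums or labelled blisters for possible breakage or anchor pull-out. Junctions with dark blisters and an unchanged sum I'll classify as showing displacement.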